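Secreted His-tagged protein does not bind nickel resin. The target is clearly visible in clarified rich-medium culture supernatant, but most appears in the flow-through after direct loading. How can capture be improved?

The medium is the likeliest problem, since its components compete for or strip nickel, and its pH may be unsuitable.

1. Dialyse or diafilter into 50 mM sodium phosphate, 300 mM NaCl, pH 8.0. For large volumes, precipitate first with about 70% saturated ammonium sulfate.
2. Batch-bind to fresh resin for an hour at 4 °C without imidazole, wash with 10 to 20 mM imidazole and elute with 250 mM.
3. If exchange is impractical, adjust to pH 7.5 to 8, filter and use a strip-resistant resin such as Ni Sepharose excel.

Test a few desalted millilitres first. If binding still fails, run an anti-His blot. No signal suggests tag cleavage, so harvest earlier or move the tag. An intact tag that binds only in 8 M urea is buried, so add a linker or use ion exchange.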